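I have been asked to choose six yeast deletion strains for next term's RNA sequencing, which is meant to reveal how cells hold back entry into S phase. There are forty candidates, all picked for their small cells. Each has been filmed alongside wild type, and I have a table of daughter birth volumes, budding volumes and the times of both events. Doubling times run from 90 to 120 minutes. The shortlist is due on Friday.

The sequencing needs strains that really leave G1 early. Ranking by volume added would also select slow growers, because equally sized newborns wait about equally long at these doubling times, and slower ones simply add less. So I will rank on minutes from birth to budding. I will bin daughters by birth volume where mutant and wild type overlap, subtract the wild-type median duration from the mutant median in each bin, and average. Only strains with negative scores beyond the scatter among wild-type replicates go forward, even if that leaves fewer than six.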